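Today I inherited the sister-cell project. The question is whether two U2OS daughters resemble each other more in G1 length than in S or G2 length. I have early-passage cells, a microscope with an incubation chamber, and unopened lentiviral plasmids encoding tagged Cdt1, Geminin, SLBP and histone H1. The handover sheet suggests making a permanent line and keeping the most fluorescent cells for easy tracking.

What I need above all is cells that keep dividing at their normal pace, and two parts of that suggestion work against it.

The first is H1-Maroon1. Carrying it permanently from a lentivirus may slow U2OS, and I could mistake a burden shared by sisters for natural inheritance of timing. Support for this harm is narrow, but I lose little by dropping the marker, because Cdt1, Geminin and SLBP resolve interphase without it. My first job is therefore cloning: check the map, remove the histone fusion with EcoRI, close the purified backbone and verify by sequencing. Only after giving each vector its own antibiotic marker will I make virus.

The second is brightness. Cells with little Geminin and maximal Cdt1 and SLBP look like beautiful G1 cells, yet many have left the cycle and would give me no sisters. My G1 gate should take modest Cdt1 and moderate SLBP. Staining a spare dish for low Ki67 and high p21 will locate the cutoff.

For tracking, I can merge the three channels and inspect each division by eye. A growth curve beside the parental line comes first.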